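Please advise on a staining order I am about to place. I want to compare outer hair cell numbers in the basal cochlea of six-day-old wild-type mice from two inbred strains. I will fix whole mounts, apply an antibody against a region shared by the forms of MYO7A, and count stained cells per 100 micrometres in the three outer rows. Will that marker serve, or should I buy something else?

It will serve well. Basal outer hair cells go missing when their label depends on the standard Myo7a promoter, which leaves them essentially unlabelled in six-day-old Myo7a::Actin-GFP mice. Your label comes from an antibody binding the cells' own protein, so no transgene has to switch on. Antibodies against a shared region of MYO7A mark hair cells in every turn, the base included. Order the antibody, stain both strains together, count over matching basal stretches and compare the densities with each mouse as one replicate.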